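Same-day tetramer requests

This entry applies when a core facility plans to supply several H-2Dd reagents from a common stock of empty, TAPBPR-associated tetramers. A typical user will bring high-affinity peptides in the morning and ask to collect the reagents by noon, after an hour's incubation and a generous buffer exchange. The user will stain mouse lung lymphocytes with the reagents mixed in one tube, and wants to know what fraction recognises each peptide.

The noon deadline yields a weaker product that still contains chaperone. After an hour, TAPBPR remains on H-2Dd tetramers, and extra buffer exchanges will not clear it. Expect half-maximal staining to require about 2.5 times the amount needed after overnight loading. Timing has been established for only one peptide, so inspect every order.

Incubate overnight at 4 °C with tenfold molar peptide. Block with tenfold molar biotin for an hour at room temperature, then wash each reagent separately with 1,000 volumes of PBS on a 100 kDa filter. Run the retentate on SDS-PAGE against a no-peptide control.

If TAPBPR is still visible, withhold the reagent and check the washing and peptide binding.

If it is absent, titrate on cognate cells and test for exchange. Add another high-affinity peptide to a washed aliquot, which should then fail to stain that peptide's T cells. For persistent exchange, the H-2Dd M228T mutant is worth trying, although its benefit in tetramers is unproven.

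Release reagents for mixing only when both the gel and the exchange test are clear.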